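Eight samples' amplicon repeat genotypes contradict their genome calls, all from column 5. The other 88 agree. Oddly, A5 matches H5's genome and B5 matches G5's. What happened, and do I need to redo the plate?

Column 5 was almost certainly reversed from top to bottom, most likely because an eight-tube strip was turned around or a multichannel pipette was used the other way round. You shouldn't need to redo the plate, as the other 88 agreeing shows that the assay works and the error is local.

Check the rest of the pattern first. C5 should match F5's genome and D5 should match E5's, with the reverse matches holding for E5 through H5. Compare both alleles at every locus you typed. If all eight fit and the genotypes are distinctive, you can reassign them with confidence. Where two samples share a genotype, the repeat can't prove their identity, so use any flanking SNPs in the amplicon reads or another polymorphic marker.

Next, work out where the reversal happened, because that decides what else is affected. It could have been in the DNA plate, the PCR setup or, if the amplicons were sequenced, the indexing or sample sheet. Look at the sample sheet first, since a list entered backwards needs no bench work. The genome samples could instead be the reversed ones if they were plated in the same layout, and comparing their inferred sex or earlier SNP genotypes with your records can reveal that.

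I would rerun just those eight from the original stock tubes, with a concordant sample and a no-template control. Avoid relying on the working plate, as it may carry the same reversal. If the new calls match the genomes, the error was on the amplicon side. If they reproduce the reversed pattern, investigate the genome labels and the stocks. This rerun is essential if the results are clinical or meant to validate the genome calls independently.

Keep the original data and record the correction in your sample map. Flag anything else made from that column, and mark the A end of each strip next time so that a flip is obvious.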